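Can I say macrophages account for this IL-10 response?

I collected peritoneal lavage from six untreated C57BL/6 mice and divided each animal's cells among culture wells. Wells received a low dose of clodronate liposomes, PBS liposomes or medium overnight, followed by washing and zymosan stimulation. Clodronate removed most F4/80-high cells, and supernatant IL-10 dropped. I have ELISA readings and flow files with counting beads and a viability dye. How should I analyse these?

You can use the ordinary paired comparison. Attribution gets difficult when clodronate liposomes are injected into a living mouse's abdomen. They travel through lymph into blood, so even a small dose removes most Kupffer cells, and omental macrophages appear to suffer too. Your liposomes were added to wells after the cells had left untreated animals. No liver or omentum was exposed or could contribute to the readout.

1. Confirm depletion with absolute counts of live F4/80-high cells, using your beads. Check that the harvest included adherent cells, since macrophages left on the plastic would look like macrophages lost.
2. Compare live counts of the other populations. Pay particular attention to B cells, which are plentiful in lavage and can also make IL-10. Their percentage will rise when macrophages disappear, so use numbers.
3. Compare PBS liposomes with medium to see whether the carrier affects the response. Use PBS liposomes as the reference for clodronate.
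4. Check that the ELISA readings fall within the standard curve, then average replicate wells for each mouse and condition. Express IL-10 per well of equal starting cell number. Dividing by surviving cells would distort the effect you want to measure.
5. For each mouse, calculate log(IL-10 with clodronate / IL-10 with PBS liposomes). Test the six values against zero with a one-sample t test, and back-transform their mean and confidence interval to report a fold change. Your sample size is six, however many wells you ran.
6. Plot each mouse's paired values beside its macrophage counts.

If the reduction holds and the other cells remain healthy, conclude that the IL-10 response in these cultures depends on peritoneal macrophages to that extent. They could secrete it themselves or prompt their neighbours to do so, and intracellular staining would help distinguish those possibilities.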